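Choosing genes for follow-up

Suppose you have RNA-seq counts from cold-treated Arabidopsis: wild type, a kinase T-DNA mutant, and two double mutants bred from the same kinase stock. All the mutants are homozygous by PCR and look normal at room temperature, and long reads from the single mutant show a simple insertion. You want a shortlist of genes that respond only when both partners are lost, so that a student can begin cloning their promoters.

Before ranking genes, obtain long reads from both doubles and assemble each insertion locus separately. A PCR-homozygous stock can contain several flanking structures, so either double may have inherited a duplication that the sequenced single lacks. Neither PCR bands nor normal growth excludes this, and duplicated genes could enter your shortlist through dosage alone. Plot depth, divided by the genome-wide median, over several hundred kilobases on each side. Expect about 1 normally, 1.5 for a heterozygous duplication and 2 for a homozygous one. If lines differ, confirm candidates with an independent kinase allele before cloning.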